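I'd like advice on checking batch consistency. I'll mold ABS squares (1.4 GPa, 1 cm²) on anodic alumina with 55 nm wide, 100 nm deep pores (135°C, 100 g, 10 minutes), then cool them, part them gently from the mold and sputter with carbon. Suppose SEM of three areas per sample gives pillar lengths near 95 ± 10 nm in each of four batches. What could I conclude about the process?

I'll start with what the heat and weight do to the plastic. At 135°C, ABS is about 30°C above its glass transition, soft enough to flow over short distances but unlikely to degrade much in ten minutes. The weight supplies only about 10 kPa, while capillary pressure in a 55 nm pore is roughly a megapascal or two. Nearly complete filling of a 100 nm pore is therefore reasonable.

Next I wonder whether the alumina grips the pillars and stretches or snaps them on release. Their aspect ratio is under two, so each has a wall area only about seven times its cross-section. With a yield stress of roughly 40 MPa, I'd need sustained wall shear of around 5 MPa to draw one out. Cooling makes the ABS glassy and shrinks it more than the alumina, which helps it loosen, and parting is gentle. Serious damage should leave stumps, necks or pillars longer than the pores. For it to give a narrow distribution just below pore depth four times over would be quite a coincidence, so I don't think it explains the result.

Then there is the carbon, which adds material as well as conductivity. A typical coat of a few nanometres lands on both the tips and the floor, so it affects width more than length. Any remaining bias should be smaller than the 10 nm spread and shared between batches.

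I would conclude that the process reproducibly forms pillars of about 95% of the nominal pore depth, with no evident batch difference in length at this precision, assuming the SEM lengths are corrected for tilt. The ±10 nm includes mold variation and measurement error as well as molding variation. That supports consistent, essentially complete replication in the sampled areas under these conditions.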